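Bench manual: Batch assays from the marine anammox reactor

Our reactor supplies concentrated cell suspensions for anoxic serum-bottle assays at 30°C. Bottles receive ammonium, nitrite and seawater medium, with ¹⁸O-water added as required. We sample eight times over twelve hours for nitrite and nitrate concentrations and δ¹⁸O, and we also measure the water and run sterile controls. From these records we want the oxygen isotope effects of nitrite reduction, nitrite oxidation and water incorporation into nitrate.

The usual analysis fits one parameter set to a single water or to all waters together. However, cells can exchange oxygen between nitrite and water far faster than sterile medium does. Labelling amplifies any exchange the model misses, so fitted effects can move by several per mil while the curves still look right. Pooling hides the movement.

1. Prepare unlabelled, +25, +55 and +110‰ waters in triplicate, distributing each harvest across all four. The middle levels separate trends from noise, and the distribution stops batch differences from mimicking a label effect.

2. Write isotope mass balances in which exchange changes nitrite δ¹⁸O at k(δwater + εeq − δnitrite). Hold εeq at its abiotic value, about 12‰ at 30°C. Make k the sterile rate plus a fitted biological rate, since controls miss the cells' contribution.

3. Describe new nitrate as δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E, with E = ⅔εoxidation + ⅓εwater. Two oxygen atoms come from nitrite, and εwater applies to the one from water.

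4. Fit bottles individually and plot every parameter against δwater. This is the decisive check, because real effects cannot depend on the label. Include E, whose tighter constraint does not protect it from bias. Pool only when no trend appears.

5. If values drift, impose a series of common k values and refit. Inspect every effect, since a rate that flattens one may leave another sloping.

6. Record leftover drift as model uncertainty, because its cause is unconfirmed. For natural samples, prefer near-natural bottles but run sensitivity tests over the full range, as unlabelled results may be biased too.

7. Use the heaviest waters chiefly to constrain exchange, and reassess that rate for the field, where cells are sparser.

8. Allow both signs in the priors and compare them with the posteriors. A negative-only prior cannot demonstrate inverse fractionation, and an unmoved posterior means the data added little.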